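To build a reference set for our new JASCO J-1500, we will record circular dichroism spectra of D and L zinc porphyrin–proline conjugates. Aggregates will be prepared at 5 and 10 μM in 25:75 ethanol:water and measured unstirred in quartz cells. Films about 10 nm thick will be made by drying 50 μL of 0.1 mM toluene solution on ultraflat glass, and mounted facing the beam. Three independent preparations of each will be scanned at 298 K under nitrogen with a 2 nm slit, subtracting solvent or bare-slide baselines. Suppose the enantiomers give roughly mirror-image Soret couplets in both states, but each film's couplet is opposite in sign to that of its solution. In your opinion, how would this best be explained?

Conventional CD measurement assumes an isotropic sample, with chromophores pointing in all directions. Dilute, unstirred aggregates should meet that condition. A dried film need not, and its linear dichroism and birefringence can combine with each other or with instrumental imperfections to produce apparent CD.

To explain the reversal, that contribution would have to exceed the true signal, reproduce across three castings and change sign with the enantiomer. Accidental drying alignment or glass strain would not track D versus L. Anisotropy organised by molecular chirality could, but the dichroism–birefringence product scales roughly with thickness squared and should be small in an unsheared 10 nm film. Any tendency to lie flat also produces no linear dichroism at normal incidence. Rotating and flipping a slide would document this for the reference set, and the sign should survive both.

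The best explanation is therefore a real difference in supramolecular packing. A Soret couplet reports exciton coupling between neighbouring porphyrins, and its sign depends on the twist between their transition moments. In aqueous ethanol, assembly is driven largely by hydrophobic stacking, with solvent competing for hydrogen bonds and zinc coordination. In evaporating toluene, that competition largely disappears, while rapid concentration and the glass surface can favour another arrangement.

Proline configuration thus selects the handedness within each state, giving the D/L mirror images, while the assembly conditions determine which twist that configuration favours. Films and solution aggregates most likely have opposite effective twists between chromophores, with no inversion of the proline stereocentre.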